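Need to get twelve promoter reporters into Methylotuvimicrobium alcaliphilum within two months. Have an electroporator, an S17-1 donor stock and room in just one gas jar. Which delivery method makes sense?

Try electroporation first, using plasmid from a Dam⁺ Dcm⁺ E. coli such as TOP10 or DH10B. It avoids weeks of mating and donor cleanup. DNA from Dcm-negative hosts such as JM110 or BL21 may give no colonies, possibly because methylation protects it from restriction, so remake any such preps.

Yields vary by strain, so trial one reporter alongside a promoterless vector (also your assay background) and a no-DNA control. Desalt the cells thoroughly and start with overnight antibiotic-free recovery. An IncP backbone such as pAWP78 is a good choice, and has the oriT needed for conjugation.

Spend the first week growing the recipient and transforming S17-1 as a backup. Conjugation is well established but takes four to five weeks, so start it by week three if you have no colonies. For each mating, mix roughly equal loopfuls of fresh donor and recipient on mineral agar containing 15% nutrient broth, with NaCl cut to about 2 g/L and carbonate buffer to about 5 mM so that E. coli survives. Incubate for two days at 30 °C under about 25% methane in air.

Either way, select on your normal alkaline, salty medium with the vector's antibiotic, typically 100 µg/mL for kanamycin, including a recipient-only control. The high pH and lack of organic nutrients suppress the donor. Expect colonies in one to two weeks. Restreak two or three per construct twice and confirm by PCR. After matings, check for surviving donor on LB at 37 °C, since it can give false PCR and reporter signals.

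If yields stay poor, ask for a strain cured of the native plasmid, which seems to compete with IncP vectors. Curing helps conjugation and may help electroporation too.

Jar space is your main constraint, so use 60 mm plates, one per construct, and regas every day or two. Better still, this species grows on methanol, so selection and restreaking can go in an ordinary incubator on sealed plates with 0.2 to 0.5% methanol. Check that your stock grows well this way during the first week, and do the final assays on the substrate you care about, since it can change promoter activity.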